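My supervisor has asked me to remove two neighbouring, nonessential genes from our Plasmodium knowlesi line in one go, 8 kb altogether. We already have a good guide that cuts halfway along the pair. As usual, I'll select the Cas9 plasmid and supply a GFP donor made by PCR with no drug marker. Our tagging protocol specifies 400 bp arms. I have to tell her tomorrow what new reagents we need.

That cut leaves each arm 4 kb away, so I need primers for arms of at least 800 bp. Our tagging length works beside a break, but out there it would probably leave most survivors unedited. Editing in knowlesi tails off slowly with distance, and doubling the arms should bring me to roughly half, so a second guide can wait. I can't be sure that estimate carries over to our locus. I'll count green parasites once the culture recovers, and screen about ten clones if it holds.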